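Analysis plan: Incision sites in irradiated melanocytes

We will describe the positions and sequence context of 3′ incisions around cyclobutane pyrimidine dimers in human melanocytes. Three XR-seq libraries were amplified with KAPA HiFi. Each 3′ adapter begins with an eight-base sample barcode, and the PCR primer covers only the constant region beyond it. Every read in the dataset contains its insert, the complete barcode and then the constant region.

Read ends can misplace incisions when fragments without a 3′ adapter amplify through priming on adapter-like insert bases. Trimming then removes real sequence and creates a false downstream motif. Here, every read carries a barcode that the primer cannot supply, so its template was ligated. We will therefore take the insert's end as the cut and exclude no reads on the basis of their downstream flank.

1. We will assign reads to samples, remove the barcode and constant region, and align with mismatches allowed.
2. We will score each length by multiplying its read count by its peak positional dipyrimidine frequency. Boundaries will fall where the score drops sharply, probably near 22 and 30 nucleotides.
3. We will place each incision immediately after the last insert base, respecting strand.
4. We will compare base frequencies around these positions with those at background sites similarly placed relative to dipyrimidines.
5. We will report incision positions and sequence context for each library separately, so that agreement between replicates is visible.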